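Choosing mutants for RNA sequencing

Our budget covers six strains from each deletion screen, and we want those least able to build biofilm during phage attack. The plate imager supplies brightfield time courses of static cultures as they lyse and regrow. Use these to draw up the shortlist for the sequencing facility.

1. Before ranking, image a matrix-null strain with phage. Lysis can produce large matrix-independent aggregates, making the most defective mutants look normal and keeping them off the shortlist.
2. If aggregates appear, set one area ceiling that rejects them but spares mature wild-type colonies. Removing specks would leave them counted. Where sizes overlap, use matrix labeling.
3. Rank strains by inverted intensity summed over retained objects, so aggregates contribute nothing.
4. Confirm candidates with a matrix stain before ordering, because this filter has limited validation and cannot prove a defect.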